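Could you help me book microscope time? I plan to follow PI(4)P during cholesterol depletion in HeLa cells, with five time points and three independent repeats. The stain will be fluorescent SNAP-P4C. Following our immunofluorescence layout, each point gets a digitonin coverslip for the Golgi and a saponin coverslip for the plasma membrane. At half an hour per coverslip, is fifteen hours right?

Your total contains a factor of two inherited from another kind of reagent. When one detector needs two preparations to see everything, it is easy to regard that as a property of the target, and to keep paying for it after changing detectors.

The two detergents are there because anti-PI(4)P antibodies largely miss the Golgi after saponin and the plasma membrane after digitonin. Copying that layout doubles your imaging. It also means that, if one pool rises while the other falls, you won't know whether both changes happen in the same cells.

Recombinant P4C shows both pools, and the endosomes, in a single preparation. Nobody has established why it differs, so adopt the whole recipe. At each time point, add 37°C fixative containing 4% paraformaldehyde and 0.2% glutaraldehyde, and leave for 20 minutes at room temperature. Rinse, quench for 20 minutes in 50 mM ammonium chloride, and wash on ice with cold PIPES buffer. Keep the coverslips there for 45–60 minutes in 500 nM probe with 5% BSA and 0.5% saponin. After three cold washes, post-fix in 2% paraformaldehyde, ten minutes on ice and ten at room temperature. Include markers for all three compartments, and book seven and a half hours for fifteen coverslips.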